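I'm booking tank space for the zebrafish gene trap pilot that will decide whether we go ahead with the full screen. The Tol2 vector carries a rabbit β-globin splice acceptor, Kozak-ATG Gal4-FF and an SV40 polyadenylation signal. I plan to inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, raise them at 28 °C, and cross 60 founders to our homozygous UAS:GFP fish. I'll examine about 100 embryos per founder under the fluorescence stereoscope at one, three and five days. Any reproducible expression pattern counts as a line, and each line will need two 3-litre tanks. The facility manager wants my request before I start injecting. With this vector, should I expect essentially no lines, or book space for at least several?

For you to get essentially no lines, some step would have to fail almost completely, so I'm looking for one that could. Delivery is an unlikely candidate. Tol2 is highly active in zebrafish, and 25 pg each of plasmid and mRNA at the one-cell stage is a standard dose.

The mammalian parts deserve a look, since the acceptor comes from rabbit and the polyadenylation signal from a primate virus. But the core splicing and polyadenylation signals are conserved across vertebrates, and both elements function in zebrafish. Some skipping of the acceptor would matter if you needed null alleles, whereas you only need visible expression. Gal4 comes from yeast, but works well at 28 °C, and the FF version is better tolerated in fish than Gal4-VP16.

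What about the Kozak-ATG? It lets Gal4-FF be translated when the trap lands upstream of a gene's coding sequence, while insertions further down may need an in-frame, functional fusion. That limits which insertions report, as in any trap, without eliminating them. Amplification through UAS helps with weak promoters, and you are counting any reproducible pattern. UAS reporters can become silenced, but nothing you describe suggests that yours has.

Could mosaic founders hide their lines? Your reporter fish are homozygous, so every embryo inherits UAS:GFP. An insertion present in just 5% of a clutch would appear in about five of your 100 embryos, with under a 1% chance of being absent altogether. Looking on three days also covers early and later patterns.

That leaves the overall numbers. Assuming fairly typical Tol2 performance, with half your founders transmitting about three insertions each, you would sample around 90 insertions. Five lines would then require only one in 18 to give a visible pattern, a modest demand for an amplified trap in a gene-rich genome.

I'd expect at least several lines, with about 90% confidence, though the exact count is much less certain. Go ahead as designed and request 20 three-litre tanks, enough for ten lines, on top of founder housing, starting when the founders reach breeding age about three months after injection.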